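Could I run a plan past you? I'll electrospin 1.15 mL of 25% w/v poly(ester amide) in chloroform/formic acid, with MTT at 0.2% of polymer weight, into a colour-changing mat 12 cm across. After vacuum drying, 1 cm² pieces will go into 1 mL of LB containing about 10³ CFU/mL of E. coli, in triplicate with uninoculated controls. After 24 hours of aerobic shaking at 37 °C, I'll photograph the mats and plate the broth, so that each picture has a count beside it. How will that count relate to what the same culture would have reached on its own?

The comparison depends on whether the mat releases enough of anything to restrict growth, or holds back enough cells to deplete the broth. The spinning solution contains about 288 mg of polymer and 0.575 mg of MTT. Spread over about 113 cm², that gives roughly 2.5 mg of polymer and 5 µg of MTT per piece, assuming even deposition and no losses.

MTT can inhibit bacteria, and a small inoculum is exposed before it has built up much reducing capacity. However, complete release would give only about 5 µg/mL, or 12 µM, around a hundredth of the usual viability assay concentration. Even a piece twice as thick as average would supply little, and reduction to insoluble formazan removes it as growth proceeds. Some extra lag is possible, but reaching saturation from 10³ CFU/mL takes only about 20 doublings, or roughly 8–10 hours. The growth rate would have to be more than halved throughout to leave a substantial shortfall at 24 hours.

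Residual solvent is another possibility. Chloroform should largely leave thin fibres under vacuum, while formic acid may cling to the amide groups. Even 1% retention by weight would give only about 0.5 mM, too little to acidify LB appreciably or inhibit E. coli. Roughly ten times that would be needed to start to matter, which is unlikely after thorough drying.

Cells attached to the fibres will also escape plating. The mat would have to retain around a billion cells to halve the count, however, and most growth in shaken LB should remain suspended. Attachment is more likely to cause a modest loss.

The count should therefore be about the same as the culture would have reached alone, roughly 10⁹ to a few times 10⁹ CFU/mL, with dilutions of 10⁻⁶ to 10⁻⁸ suitable for plating. An inoculated tube without a mat would confirm this directly. Each photograph will show the response to a stationary-phase culture grown from 10³ CFU/mL, so the accompanying count is an endpoint density and should not be read as a detection limit.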